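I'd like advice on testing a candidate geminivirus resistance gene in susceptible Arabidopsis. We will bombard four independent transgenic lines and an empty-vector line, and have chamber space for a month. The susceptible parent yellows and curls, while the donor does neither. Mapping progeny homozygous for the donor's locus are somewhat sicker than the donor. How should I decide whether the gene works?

Your disease has two visible parts, and your mapping progeny suggest that this gene will give only some of the donor's protection. Whenever a strong change in one part is folded together with a part that hardly moves, the summary makes the change look slight.

Psychologists meet this when they time responses after swapping a practised sequence for a new one. People begin adapting within a few repeats, so averaging the whole block probably understates the initial slowing.

For you, the temptation will be to reuse an overall mapping grade. One transferred gene can suppress chlorosis and lower viral DNA tenfold or more while the leaves curl almost as usual. Curling would then set the grade, and you could discard the right gene. Which symptom responds to yours must be observed.

Give yellowing and curling their own scores, from 1 for absent to 5 for severe throughout, blind and against mocks of the same line. Use ten plants per line at about 10, 14 and 28 days. Compare each symptom with the empty-vector line, and measure viral DNA in young leaves by qPCR. Call it resistance if independent lines reproducibly carry less virus and improve in at least one symptom, even if they never look like the donor.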